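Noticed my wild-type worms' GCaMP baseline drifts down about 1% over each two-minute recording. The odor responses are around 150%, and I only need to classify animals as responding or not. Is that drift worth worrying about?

No, that drift is not worth worrying about. A 1% decline is 150 times smaller than your response, so it will not turn a clear responder into a nonresponder. It is most likely mild photobleaching, which is normal with GCaMP, and you can keep your settings and skip any bleach correction.

For the classification, take the baseline as the mean of the 5 to 10 seconds just before the odor switch, which makes the drift smaller still. Then choose one rule and apply it to every animal. A reasonable starting point is a ΔF/F above 20% for at least a second within the expected response window, provided that this sits comfortably above anything you see with buffer-only switches.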